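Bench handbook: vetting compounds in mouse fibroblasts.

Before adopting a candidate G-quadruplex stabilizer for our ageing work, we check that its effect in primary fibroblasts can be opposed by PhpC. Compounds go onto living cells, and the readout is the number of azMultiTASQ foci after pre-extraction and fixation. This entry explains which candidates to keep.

1. Include PhpC alone (P) alongside vehicle (V), candidate (L) and PhpC then candidate (PL). PhpC can add foci by itself, so demanding that PL fall below L could discard good compounds.
2. Measure P/V in nucleus and cytoplasm, because that rise is unverified in fibroblasts.
3. Shortlist candidates whose L/V clearly exceeds one and whose PL/P is consistently lower across independent cultures. This shows a blunted response over the proper baseline.
4. Keep them only if PL − P is also below L − V with unsaturated counts, since high backgrounds compress ratios.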